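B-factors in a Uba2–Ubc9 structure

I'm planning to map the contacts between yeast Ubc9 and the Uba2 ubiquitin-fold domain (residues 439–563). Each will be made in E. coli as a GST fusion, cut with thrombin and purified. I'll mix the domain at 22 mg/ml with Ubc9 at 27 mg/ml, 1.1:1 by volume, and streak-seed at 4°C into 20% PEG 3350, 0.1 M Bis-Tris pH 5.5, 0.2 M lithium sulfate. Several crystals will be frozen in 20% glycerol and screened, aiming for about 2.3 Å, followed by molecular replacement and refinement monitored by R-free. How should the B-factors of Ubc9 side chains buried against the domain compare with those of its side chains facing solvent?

Your comparison rests on B-factors reflecting how widely atoms are spread around their modelled positions, through both motion and static disorder. That interpretation grew out of well-ordered crystals of compact, soluble proteins, and it assumes full occupancy and enough data to refine local differences. Ubc9 and a ubiquitin-fold domain are that kind of material, and 2.3 Å is normally adequate for restrained individual isotropic B-factors. The end of your Uba2 fragment may be disordered, but that should have little bearing on Ubc9 residues packed against its folded core.

Incomplete occupancy of the domain could weaken the contrast, but it would have to be missing from a substantial fraction of sites. Taking rough masses of 14 and 18 kDa, your mixture contains about 0.8 mM domain and 0.7 mM Ubc9, which favours complex formation, and lattice growth usually selects a uniform species.

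I also considered whether truncation or crystal packing could give you an unrepresentative interface. The domain is an independently folded E2-binding module, so it is likely to retain its native binding surface, although full-length E1 makes additional contacts. In any case, a side chain buried in your crystal is restrained whether or not the same contact occurs in solution. Lattice neighbours will also order some apparently exposed side chains, but they would need to immobilise most of them to erase the difference.

You should expect the Ubc9 side chains buried against the domain to have lower B-factors on average than those facing solvent, with the centre of the interface approaching core values and the rim intermediate. Exposed lysines, arginines and glutamates should be among the highest, sometimes with weak density at their tips. Compare similar residue types within each Ubc9 chain and leave lattice contacts out of the exposed set. The distributions will overlap, but the buried group should be better ordered.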